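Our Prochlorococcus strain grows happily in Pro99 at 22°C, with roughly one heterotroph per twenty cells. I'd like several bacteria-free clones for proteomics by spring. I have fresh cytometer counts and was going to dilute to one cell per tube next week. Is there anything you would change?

Yes, because lone Prochlorococcus often die without bacterial partners, and pour plates probably let contaminants swim to colonies. Set live Alteromonas, at 100,000/mL, in 0.3% Pro99 agarose with 1 mM fresh sulfite and 6 mM bicarbonate. Add a 0.2 µm filter, which admits only their chemical help, and immediately spot 10 µL drops at 125 Prochlorococcus/mL. Dry these completely to immobilize contaminants. After four to six weeks, roughly 1.25 colonies per drop supports single-cell ancestry. Not every strain cooperates, so confirm each pick with marine broth and SYBR staining.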